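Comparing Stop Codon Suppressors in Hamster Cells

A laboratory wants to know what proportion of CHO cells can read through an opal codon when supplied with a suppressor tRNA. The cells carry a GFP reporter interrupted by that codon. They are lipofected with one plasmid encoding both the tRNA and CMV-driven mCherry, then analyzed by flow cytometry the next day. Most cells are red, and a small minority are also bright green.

Green cells arise when Pol III makes enough tRNA for readthrough, whereas red reflects Pol II activity. A strong Pol II cassette sharing the plasmid can cut the green fraction severalfold, in tandem or convergent orientation. The marker and the remaining green cells can look normal, so scarce readthrough need not reflect the host. Move mCherry to a separate plasmid, match copy numbers, and compare green cells as a percentage of all live cells with the original and tRNA-only transfections. This check matters because the evidence comes from one human cell line.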